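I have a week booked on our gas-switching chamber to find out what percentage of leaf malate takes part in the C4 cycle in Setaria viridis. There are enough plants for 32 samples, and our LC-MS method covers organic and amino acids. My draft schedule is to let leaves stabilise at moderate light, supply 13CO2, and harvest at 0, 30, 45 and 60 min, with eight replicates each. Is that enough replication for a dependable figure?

Move most of your harvests into the first 20 seconds, and measure aspartate alongside malate. Take four replicates each at 0, 5, 10, 15 and 20 s, and at 2, 30 and 60 min. Your draft would give a precise plateau, but that can include slowly labelled malate unrelated to photosynthesis. However many replicates you add, it remains a ceiling.

For every sample up to 20 s, calculate the unlabelled percentage (m0) of both compounds. Fit malate m0 = a + b × aspartate m0 without averaging replicates. Report 100 − a, with its confidence interval, as the active percentage. An intercept of 86 would mean 14%.

This works because aspartate shares malate's precursor and is almost entirely photosynthetic, so it tracks how far the cycle has labelled. The two active pools must label at similar rates, and aspartate m0 should drop towards zero in a single phase.

Experience differs among laboratories, so also calculate 100 minus malate m0 from your final harvests. That will show whether the two estimates differ much in your Setaria.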